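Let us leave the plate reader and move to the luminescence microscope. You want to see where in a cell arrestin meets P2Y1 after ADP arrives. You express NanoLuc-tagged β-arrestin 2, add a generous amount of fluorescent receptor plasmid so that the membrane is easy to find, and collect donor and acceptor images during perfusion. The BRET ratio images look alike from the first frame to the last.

Your movie may have started after the event. P2Y1 activates spontaneously, and with that much receptor, arrestin is recruited before perfusion begins. Longer exposures cannot fix that.

Prepare dishes with identical arrestin DNA and receptor DNA descending through three orders of magnitude, well past 1:1, topped up with empty vector. Image each level with vehicle, saturating ADP or the inverse agonist MRS2500. If MRS2500 lowers the ratio while ADP does little, go lower. Film where ADP reliably raises it most. Your own dishes must settle that amount, since no imaging optimum is established.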